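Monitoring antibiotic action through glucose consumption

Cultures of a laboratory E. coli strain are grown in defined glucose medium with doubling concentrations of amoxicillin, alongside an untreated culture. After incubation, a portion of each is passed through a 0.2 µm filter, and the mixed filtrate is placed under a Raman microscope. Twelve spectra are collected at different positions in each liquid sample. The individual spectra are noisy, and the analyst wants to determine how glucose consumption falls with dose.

The spectra come from a mixed, cell-free liquid. Every position contains the same solution, so the twelve readings are repeated measurements of one composition, and they should be averaged.

Averaging causes trouble when each spectrum represents a separate cell. Near an inhibitory dose, cells can shift in opposite directions along the same bands, leaving a mean that looks untreated. Such data call for nonlinear classification of individual cells followed by a vote. A filtrate has no such subpopulations. Its readings differ through measurement noise, and its glucose signal is approximately proportional to concentration, so ordinary linear calibration applies.

1. Prepare glucose standards in the same medium, covering the range from zero to the starting concentration. Vary likely products, such as acetate, independently so that they are not mistaken for glucose.

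2. Measure standards and samples with the same laser power, focus depth and acquisition time. Include uninoculated medium incubated alongside the cultures.

3. Remove cosmic-ray spikes, correct the background, and normalise to a stable reference such as the water band.

4. Average the twelve spectra from each sample. Independent noise falls with the square root of the number of readings, here by a factor of about three and a half.

5. Fit a partial least squares calibration to the averaged standards. Choose the number of components by cross-validation, and check predictions against spent medium assayed enzymatically on another day.

6. Predict the glucose remaining in each filtrate and subtract it from the value for uninoculated medium. Divide this consumption by that of the same-day untreated culture.

7. Plot relative consumption against dose. Calculate uncertainty from independently grown cultures, because repeated spectra of one filtrate describe only the precision of the measurement.

The resulting curve describes glucose use by the whole culture. If it is also to serve as a measure of growth inhibition, compare it with turbidity readings from the same tubes.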